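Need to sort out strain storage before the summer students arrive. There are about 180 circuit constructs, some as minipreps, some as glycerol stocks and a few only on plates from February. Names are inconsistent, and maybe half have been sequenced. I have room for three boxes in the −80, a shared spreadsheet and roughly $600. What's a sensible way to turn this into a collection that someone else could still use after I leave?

I'd make one glycerol stock per construct under a permanent ID, keep DNA as the backup, and sequence only what matters most.

Rescue the February plates first. Restreak on selective agar now, and if nothing grows, try miniprepping scraped colonies and transforming the DNA. Then list everything and drop duplicates and dead ends.

Number the survivors pAB001 onwards, with one spreadsheet row each for old names, description, host, resistance, box position, map link and sequencing status. Freeze overnight cultures from single colonies in 15 to 25% glycerol, using screw-cap tubes with cryogenic labels. Existing good stocks just need relabelling on dry ice. Transform the important miniprep-only constructs and leave the rest as DNA.

Three 81-place boxes hold 243 tubes, leaving about 60 places for working copies of popular strains. Keep the backup minipreps in a separate −20 freezer.

Allow about $150 for supplies and $450 for whole-plasmid sequencing, which covers roughly 30 constructs at $15 each. Prioritise those in papers or summer projects, and mark the other unsequenced ones "verify before use". Published plasmids can also go to Addgene, where depositing is free.

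Finally, put the sheet, maps and a one-page guide in a lab-owned folder and name a successor. Have the first student find and streak a strain unaided, then fix whatever confused them.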